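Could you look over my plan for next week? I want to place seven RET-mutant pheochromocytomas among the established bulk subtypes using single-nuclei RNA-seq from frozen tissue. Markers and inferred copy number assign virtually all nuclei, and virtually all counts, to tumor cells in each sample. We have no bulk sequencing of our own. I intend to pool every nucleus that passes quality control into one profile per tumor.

Go ahead with that plan. Pooled profiles can drift from their bulk counterparts when stromal and immune nuclei add a meaningful share of counts, with outcomes varying by lab. Your counts come almost entirely from tumor cells, so a neoplastic-only pool would just duplicate the one you're making.

Sum all passing nuclei, quantile-normalize to the reference, and correct platform effects while accounting for genotype. Using the reference's variable genes, impute gaps, mean-center and project into its fixed UMAP. Give each tumor the provisional subtype of its bulk neighbors.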